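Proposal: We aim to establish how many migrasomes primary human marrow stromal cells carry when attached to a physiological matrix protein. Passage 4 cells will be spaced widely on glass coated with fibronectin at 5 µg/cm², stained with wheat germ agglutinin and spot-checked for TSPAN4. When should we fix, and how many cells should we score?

Review: Misidentified vesicles are the usual objection, which the TSPAN4 check answers. The design also rests on a surface associated with one of two routes to its readout, and such choices can sacrifice output from the other. Stationary stromal cells make migrasomes by edge retraction, and poly-L-lysine gives higher counts, probably through stronger attachment.

That is a loss only if the aim is maximum yield on any surface. Yours specifies a physiological matrix, so fibronectin is appropriate and the sampling can be planned around it. Fix at about 24 hours, since attached counts fall over the following two days. In each of three independent experiments, score over 50 cells for median counts and over 150 for the fraction bearing migrasomes.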